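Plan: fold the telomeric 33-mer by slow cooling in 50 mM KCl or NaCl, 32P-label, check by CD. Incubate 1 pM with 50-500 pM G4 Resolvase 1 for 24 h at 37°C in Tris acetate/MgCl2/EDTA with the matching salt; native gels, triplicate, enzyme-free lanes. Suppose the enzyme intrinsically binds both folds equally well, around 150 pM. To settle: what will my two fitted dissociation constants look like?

My first question is whether both probes stay folded at 37°C, since the sodium quadruplex is less stable. If the enzyme binds only folded DNA, the apparent dissociation constant is the intrinsic one divided by the folded fraction. A twofold shift would require half the DNA to be unfolded. I'd roughly estimate melting temperatures near 50°C in sodium and 60°C in potassium, leaving about 80 to 90% and over 95% folded, respectively. That is a small effect, which CD melting in the binding buffer can check. Without added ATP, I don't expect catalytic unwinding either.

Next I consider depletion and equilibration. At 1 pM, the probe removes at most 2% of the enzyme. Even a modest association rate of a million per molar per second would bring equilibrium within several hours, so 24 hours is enough. Loss of active enzyme could raise both values, but I see no reason for it to differ much between salts.

I therefore expect two similar constants near 150 pM, with sodium perhaps 10 to 25% higher and probably indistinguishable within gel error. My titration should span about 25 to 77% bound, bracketing the midpoint, although an extra saturating point would anchor the fits better.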